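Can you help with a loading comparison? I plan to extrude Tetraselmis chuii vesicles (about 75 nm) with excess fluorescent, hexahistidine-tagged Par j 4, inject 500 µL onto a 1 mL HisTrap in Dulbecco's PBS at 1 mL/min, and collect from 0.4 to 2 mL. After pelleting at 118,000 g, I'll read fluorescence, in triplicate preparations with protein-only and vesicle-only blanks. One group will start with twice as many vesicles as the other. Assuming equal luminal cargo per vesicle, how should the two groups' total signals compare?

The vesicles must cross a nickel column without imidazole, so some could stick or be trapped along with the free protein. However, 75 nm particles pass easily through the micrometre-scale gaps between beads, and luminal His tags are hidden from the resin. Your collection window also covers the expected flow-through. Modest adsorption or pelleting losses should remove a similar fraction from both groups and cancel in the ratio. Distorting it would require strongly concentration-dependent recovery, which is unlikely over a twofold range.

After blank subtraction and resuspension in equal volumes, the group with twice the vesicles should give about twice the total fluorescence, with the same signal per vesicle.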